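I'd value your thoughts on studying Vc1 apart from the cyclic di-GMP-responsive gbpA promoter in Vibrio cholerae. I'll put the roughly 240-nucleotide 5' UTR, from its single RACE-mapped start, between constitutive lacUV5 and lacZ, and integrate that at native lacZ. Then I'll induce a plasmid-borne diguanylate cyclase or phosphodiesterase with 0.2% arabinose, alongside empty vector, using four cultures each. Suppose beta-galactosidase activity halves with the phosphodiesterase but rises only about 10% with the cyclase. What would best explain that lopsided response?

I'll follow the signal from the DNA onwards. Transcription should begin at lacUV5, but could some begin inside the leader? To explain the halving, a hidden promoter would have to supply at least half the output and shut down when cyclic di-GMP falls. Such a strong start should probably have appeared in the RACE, which found only one, so I doubt it.

Next, the RNA meets the nucleotide. The phosphodiesterase can empty occupied aptamers, but the cyclase can only fill vacant ones, and this class binds tightly. As a rough illustration, if output tracks occupancy and resting occupancy is 90%, saturation adds only 11%, while dropping to 45% halves it. A weak cyclase could mimic that ceiling, although overexpressed active cyclases usually raise the pool severalfold, so I rank that second.

Finally, the RNA becomes LacZ, which I measure per unit of cells. High cyclic di-GMP can leave cells behind in clumps or on the tube wall. Those cells take both their enzyme and their turbidity with them, so the loss largely cancels if I read both from one well-dispersed sample.

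My best explanation is that Vc1 promotes expression when bound and is already near its maximum response at resting cyclic di-GMP levels. There is plenty of room to fall and little to rise, and the 10% may be indistinguishable from no change. I'd confirm by LC-MS that the cyclase raises the pool, and test a binding-defective Vc1, which should give lower activity and respond to neither enzyme.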